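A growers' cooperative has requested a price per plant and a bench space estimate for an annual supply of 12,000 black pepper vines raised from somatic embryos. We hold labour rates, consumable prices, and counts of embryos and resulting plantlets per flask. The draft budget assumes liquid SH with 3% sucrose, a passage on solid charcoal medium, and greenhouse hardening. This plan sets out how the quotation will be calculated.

Base the quotation on conversion in hormone-free liquid SH with 30 g/L glucose replacing all sucrose, followed by direct potting. The conversion sugar largely determines root quality, and therefore how many plants can be sold. Sucrose yields acceptable flask counts but weak taproots, so the draft route would pay for a charcoal passage and still lose around half its plantlets. Glucose yields thick taproots and should roughly double the established plants per embryo. Multiplication will remain on 10 g/L sucrose, because 3% glucose suppresses it.

Near-complete survival is supported only by one laboratory's controlled conditions, and our greenhouse may do worse. Before fixing a price, we will run at least three flasks per sugar through greenhouse hardening, scoring taproot thickness, branching and glassiness.

For each route, yield will equal conversion fraction multiplied by survival fraction. Embryo demand will be 12,000 divided by yield, and annual pot places will be 12,000 divided by survival fraction. Unit cost will be total cost, including charcoal rooting for weak plantlets, divided by established plants.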